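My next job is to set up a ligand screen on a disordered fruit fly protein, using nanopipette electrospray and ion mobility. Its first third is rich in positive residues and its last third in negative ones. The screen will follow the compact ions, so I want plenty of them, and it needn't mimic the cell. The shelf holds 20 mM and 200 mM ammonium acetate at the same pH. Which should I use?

Habit says 200 mM, since that is what I'd use for a folded enzyme. But this chain's charge layout gives me pause. Acetylated α-synuclein has opposite charges at its ends too, and its nanopipette-sprayed ions become more extended as ammonium acetate rises. Adding NaCl can nearly wipe out its compact ions. People's best explanation is that salt weakens the pull between the ends.

I can't be certain that the fly protein follows suit. Going from 100 to 20 mM can lower mean cross section by about a tenth, but that figure belongs to α-synuclein. So I'll make up the protein at 20 mM with no NaCl, and spray one 200 mM sample beside it using the same emitter type and gentle settings. I'll add up the cross section distributions from all charge states, weighted by intensity, and compare the compact signal. The ligand stocks must also leave every well at the same ionic strength, or carried-over salt could pass for a ligand effect.

I'm choosing 20 mM, and will switch only if the saltier sample gives more compact ions or ties with better stability and signal.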